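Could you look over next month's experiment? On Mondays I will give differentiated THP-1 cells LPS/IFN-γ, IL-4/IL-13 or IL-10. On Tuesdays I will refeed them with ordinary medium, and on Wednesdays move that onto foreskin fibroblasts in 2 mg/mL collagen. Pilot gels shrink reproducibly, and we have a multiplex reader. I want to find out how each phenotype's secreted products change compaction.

Tuesday's refeed sends your most informative sample to waste. The M1 surge of TNF-α, IL-1β and IL-18 may be over by then, leaving Wednesday's media acting alike. Tuesday's medium needs a substitute, though, because residual LPS/IFN-γ also influences gels.

Spend three independent runs banking spun medium from both days at −80°C. Multiplex it for those cytokines plus IL-8, IL-12, MCP-1, TGF-β and the cytokines you added. This timing is not widely established, so keep your schedule if Wednesday's samples retain the phenotype differences.

Failing that, blend recombinant proteins in fresh medium to each phenotype's mean Tuesday levels, excluding everything you used to polarise. Leave those polarising agents in separate cell-free wells for 24 hours.

Then set up each blend with and without its aged agents, beside agents only, real Tuesday medium and plain medium. Keep serum identical, preferably at 2.5%, and record areas daily for three days.

Your checkpoint is that blend with agents resembles Tuesday medium. A gap means revisiting ingredients or active doses. Agreement lets you use the agent-free blends to estimate what the included factors do.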